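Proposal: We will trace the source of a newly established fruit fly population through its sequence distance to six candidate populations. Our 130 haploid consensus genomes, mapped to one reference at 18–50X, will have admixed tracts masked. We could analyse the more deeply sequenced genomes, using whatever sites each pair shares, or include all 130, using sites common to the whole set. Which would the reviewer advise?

Review: The second design lets a selected fraction speak for the entire genome. That is unsafe wherever the criterion for retention is tied to the signal, because the informative material can be what gets excluded. Protein chemists encounter this when they enrich versican by its charged sugar chains: cleaved pieces without chains go into another fraction and are underreported.

Your criterion is successful calling in 130 genomes, and the sequence least able to meet it is sequence that differs from the reference. Distances would shrink, and much of the evidence separating the candidates would disappear. Several sources might look equally plausible when they are not.

I advise the first design. A universal site set can appear to remove depth bias while actually removing most variation and pulling everything toward the reference. Define "deeply sequenced" from your data, by plotting depth against mean distance to a fixed panel about equally related to all populations. Put the threshold where the rise tails off. Divide pairwise differences by jointly called sites, invariant ones included, and confirm that any remaining depth effect is small beside the differences among candidates. Assess candidates with only shallow genomes through comparisons at matched depth.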